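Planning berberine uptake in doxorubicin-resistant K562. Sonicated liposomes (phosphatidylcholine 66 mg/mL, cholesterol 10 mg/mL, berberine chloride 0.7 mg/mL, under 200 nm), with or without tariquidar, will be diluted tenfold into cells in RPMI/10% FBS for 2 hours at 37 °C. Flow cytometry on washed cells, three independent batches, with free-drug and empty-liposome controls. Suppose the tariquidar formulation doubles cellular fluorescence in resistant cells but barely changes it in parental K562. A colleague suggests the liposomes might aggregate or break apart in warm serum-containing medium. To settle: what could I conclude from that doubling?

The obvious reading is that tariquidar blocks P-glycoprotein and lets the resistant cells retain more berberine. Berberine is a fluorescent substrate of that pump, doxorubicin-selected K562 typically overexpress it, and parental cells have little to inhibit. A rise confined to the resistant line is the predicted pattern.

Could aggregation or breakdown in serum produce it instead? Phosphatidylcholine vesicles with roughly 23 mol% cholesterol should stay largely intact over 2 hours in 10% serum, particularly at about 7 mg/mL lipid, although some berberine may leak. More importantly, both lines receive the same formulations in the same medium. If tariquidar made the liposomes leakier, stickier or more fluorescent, the parental signal should shift too, and it barely does. Instability would have to double the signal in the resistant cells alone, across three batches, and there is no good reason to expect that. Any drug released would still be subject to the same pump and the same inhibitor.

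The obvious reading holds. After subtracting the empty-liposome background, I can conclude that including tariquidar roughly doubles the berberine signal in resistant cells, most likely by inhibiting P-glycoprotein efflux. Fluorescence is a relative measure of accumulation, and the free-drug controls will show whether the liposomes add any advantage. The conclusion about efflux stands whether the drugs enter in intact vesicles or are released first.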